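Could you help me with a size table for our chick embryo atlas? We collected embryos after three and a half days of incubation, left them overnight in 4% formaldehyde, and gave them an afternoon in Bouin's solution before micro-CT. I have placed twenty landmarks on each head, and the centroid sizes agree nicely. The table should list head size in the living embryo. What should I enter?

Enter measured size, the fraction retained, and their quotient as estimated living size. Bouin's can shrink embryonic mouse heads by just over a quarter linearly, so a 10–20% allowance may fall short. Provisionally divide by 0.735, taking no cube root.

That is a mouse factor, and laboratories report mixed results. Photograph some chicks submerged in one pose when fresh, fixed and scanned, then substitute your own ratio of final to fresh mean centroid size.

Formaldehyde–glutaraldehyde mixtures lose only around 2–8%, but check shape if you switch, since scanning in air can still distort heads.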